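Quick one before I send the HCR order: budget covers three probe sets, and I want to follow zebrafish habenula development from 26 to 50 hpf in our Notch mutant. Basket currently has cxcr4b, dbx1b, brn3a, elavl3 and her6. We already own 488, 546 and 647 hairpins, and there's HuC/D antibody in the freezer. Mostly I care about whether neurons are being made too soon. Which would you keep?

Keep dbx1b, cxcr4b and brn3a. They give you habenular progenitors, precursors and newborn neurons, and differentiated habenular neurons, respectively. Premature neurogenesis should show up as earlier or extra brn3a cells, possibly followed by a shrinking dbx1b pool.

Drop elavl3, since your HuC/D antibody gives you much the same information. I'd also drop her6, because it speaks to mechanism and won't tell you when neurons appear. It would only replace cxcr4b if you needed to examine a candidate Notch target locally, and even then unchanged her6 wouldn't prove that signalling was intact.

Order the sets with three different initiators matching your hairpins. I'd put brn3a (listed as pou4f1) in 647, where low background helps you catch the first faint cells, dbx1b in 546 and cxcr4b in 488. That fills your three channels, so run HuC/D on siblings in place of cxcr4b, staining after the HCR and keeping DAPI for counting. That panel is worth doing because brn3a doesn't label all habenular neurons equally, so a change in subtype could otherwise look like a change in number.

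Fix at 26, 32, 38, 44 and 50 hpf, aiming for about ten mutants and ten siblings each. Start with 32 and 38 hpf, around the onset of differentiation, when a head start should be clearest. Stage by morphology as well as the clock, process the genotypes together, and use PTU to keep pigment off the dorsal head. Count blind and score left and right separately, since the left normally starts first. Report neurons both as absolute numbers and relative to progenitors.

Take care with the neighbours when scoring. The pineal makes HuC/D-positive neurons early, and both these and the parapineal express cxcr4b, so use dbx1b and DAPI to define the habenula before calling anything precocious. At 26 hpf, paired cxcr4b patches beside the midline are probably pineal, as habenular expression is normally barely starting then and is robust by about 36 hpf.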